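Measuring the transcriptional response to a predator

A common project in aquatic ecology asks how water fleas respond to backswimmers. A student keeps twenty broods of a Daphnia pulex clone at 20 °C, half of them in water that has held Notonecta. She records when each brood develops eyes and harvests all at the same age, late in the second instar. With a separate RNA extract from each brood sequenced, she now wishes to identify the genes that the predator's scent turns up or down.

A direct comparison assumes that equal age means equal physiology. Late in an instar, however, some broods may be fully premolt while others are still approaching it, and this division can shape the transcriptome more strongly than the predator does. Should the slower broods collect in the exposed group, normal premolt increases will be misread as repression, and normal decreases as induction.

The student should first read each library's levels of kkv (chitin synthase 1) and nvd1 (neverland1), which rise as molting nears. Displayed on a principal component plot of roughly 500 highly variable genes, they identify the sub-stages. She then tabulates sub-stage against treatment and restricts testing to sub-stages with replicates of both, recording what she omits.

Finer differences are captured by a phase score, the first principal component of the markers' variance-stabilized counts. Provided that scores overlap between treatments, a likelihood-ratio test of `~ phase + treatment` versus `~ phase` detects responses at equal phase.

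Evidence for these sub-stages is limited to one clone, so her own plot must decide whether any exclusion is warranted.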